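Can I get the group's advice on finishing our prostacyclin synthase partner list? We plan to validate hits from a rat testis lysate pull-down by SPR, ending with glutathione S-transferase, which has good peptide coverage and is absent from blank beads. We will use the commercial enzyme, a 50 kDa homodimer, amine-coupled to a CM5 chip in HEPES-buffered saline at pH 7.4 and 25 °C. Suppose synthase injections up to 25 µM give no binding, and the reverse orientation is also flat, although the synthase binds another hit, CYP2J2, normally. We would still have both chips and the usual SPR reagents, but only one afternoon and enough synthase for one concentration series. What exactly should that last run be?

The synthase binds CYP2J2, so inactive synthase and a generally unsuitable buffer are poor explanations. Reaching 25 µM makes a higher concentration unattractive, and reversing the orientation argues against amine coupling having hidden the site. The straightforward reading is that GST does not bind directly and came down with another protein.

If that reading were wrong, what would both experiments have missed? Both presented GST as an assembled dimer. The pull-down identified peptides, which say nothing about the assembly state of the captured protein. If the synthase recognizes a surface buried between the subunits, it could collect a small monomer population from lysate and still ignore the commercial dimer in either orientation.

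GST dimers are generally stable, so this is only a possibility, and it has competitors. The commercial enzyme might be the wrong isoform, but you cannot resolve that with these chips. Glutathione might be needed, but nothing here implicates its site, and pull-down washes would tend to remove it. A bridging protein is plausible, but you have no particular reason to choose CYP2J2 for that role. Simple bead sticking fits poorly with the clean blanks.

Assembly state is something you can change this afternoon. Where a dimer is attached through only one subunit, acid may release its partner and leave a tethered monomer that cannot readily pair again. Doubly attached dimers will remain, and some protein may unfold, but you already have the untreated result from this surface.

I would spend the last run on the GST chip after trying to strip it to monomers. Apply short pulses of 10 mM glycine at pH 2 until the baseline levels off, then equilibrate in your running buffer. Check the mass lost, since a fall approaching half the immobilized signal would support dissociation. Then inject one ascending, reference-subtracted series of synthase at about 0.3, 1, 3, 8 and 25 µM, at 25 °C without regeneration. I think another flat result is more likely than binding, but am moderately confident that this is your most informative run. Report any saturable response as binding to acid-dissociated GST, with its physiological relevance still open.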